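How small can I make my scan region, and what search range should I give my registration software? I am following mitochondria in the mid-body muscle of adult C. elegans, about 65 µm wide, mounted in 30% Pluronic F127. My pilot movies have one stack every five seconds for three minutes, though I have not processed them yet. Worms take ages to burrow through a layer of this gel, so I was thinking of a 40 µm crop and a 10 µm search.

Change the mount first, or your cell will leave that crop within one stack. Net burrowing speed can be about ten times lower than crawling speed. Expect an uncompressed adult to shift around 120 µm between stacks. Even 40 µm spacers allow about 25 µm, well beyond your search range.

Stir uniform 30 µm polystyrene beads into your gel at 4°C. Spread it on a coverslip and around worms in 10 µL of buffer, then press evenly until the glass rests on one bead layer, all within two minutes. Let it set. Your compression will be 1 − 30/65, or 0.54, which supplies enough friction to bring movement down to 1–2 µm. Worms cope well with this for a movie as short as yours.

Results elsewhere are mixed, so track a landmark in several worms before fixing your settings. Make the search exceed the largest step, allowing a few microns for internal movement, and make the crop cover the cell region plus its full three-minute excursion. Your proposed values may then work.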